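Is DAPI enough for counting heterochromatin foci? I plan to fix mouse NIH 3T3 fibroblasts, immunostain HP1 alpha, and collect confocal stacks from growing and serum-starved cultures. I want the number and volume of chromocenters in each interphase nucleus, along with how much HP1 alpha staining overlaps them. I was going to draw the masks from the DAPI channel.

Yes, use DAPI. It does mislead in the new macronuclei of Tetrahymena thermophila, 14–16 hours after mixing mating types, where Pdd1p-positive heterochromatin bodies look dim despite containing DNA and need assessing with an anti-DNA antibody. Your cells are mouse fibroblasts. Their chromocenters contain compact, AT-rich major satellite DNA and are well established to be DAPI-bright.

1. Grow both cultures on coverslips and fix them identically, for example in 4% formaldehyde for 10 minutes at room temperature.

2. Permeabilize, block and immunostain for HP1 alpha as you normally would. Include a coverslip without primary antibody to judge background in that channel.

3. Stain with DAPI at 1 microgram per milliliter for about 5 minutes, rinse and mount.

4. Collect stacks spanning whole nuclei. Set the detector so that the brightest chromocenters do not saturate, and keep the settings and section spacing the same for both conditions.

5. Outline each nucleus, excluding mitotic cells and nuclei cut off by the image edge. Find the bright foci with a threshold relative to that nucleus's own nucleoplasm, applying one rule throughout. The large dark regions are generally nucleoli, which really are poor in DNA.

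6. Inspect some masks by eye and split touching objects consistently, since merged foci lower the count and inflate the volume.

7. Record chromocenter number and volume, then measure background-subtracted HP1 alpha intensity inside the masks relative to the remaining nucleoplasm. Summarize by nucleus and compare across independent cultures.

Drawing the masks from DAPI also keeps their definition independent of the protein you are measuring, so a change in HP1 alpha staining will not itself shift your boundaries. Go ahead with the analysis you planned.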